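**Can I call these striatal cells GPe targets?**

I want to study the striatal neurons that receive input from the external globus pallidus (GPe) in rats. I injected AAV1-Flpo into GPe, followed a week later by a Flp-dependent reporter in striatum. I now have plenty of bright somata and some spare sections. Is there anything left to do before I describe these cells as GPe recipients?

**Best answer:** Test the transport direction, because striatum projects massively to GPe and AAV1 also travels retrogradely. Projection size alone can greatly overstate that risk. At 7 × 10^12 vg/mL, this design appears to label mainly recipients.

The routes predict different patterns. GPe boutons strongly favor matrix over striosomes, whereas GPe-projecting neurons are equally dense in both.

1. In comparison rats, inject 5% FluoroGold at the same site at least four days before perfusion.
2. Label GPe axons separately. Confirm that boutons contain VGAT rather than VGluT1 or VGluT2, since motor cortical and thalamic axons also favor matrix.
3. Outline striosomes with mu-opioid receptor staining. Pair each with an equal, adjacent matrix area within the reporter's spread.
4. Count somata and calculate matrix/(matrix + striosome) per animal.

A fraction near FluoroGold's suggests retrograde labeling. A strong shift toward the boutons supports "putative recipients," although proving individual inputs requires optogenetic recording.

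Results are mixed across labs, so run this comparison yourself, and check that a constitutive reporter with the same capsid labels striosomes.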